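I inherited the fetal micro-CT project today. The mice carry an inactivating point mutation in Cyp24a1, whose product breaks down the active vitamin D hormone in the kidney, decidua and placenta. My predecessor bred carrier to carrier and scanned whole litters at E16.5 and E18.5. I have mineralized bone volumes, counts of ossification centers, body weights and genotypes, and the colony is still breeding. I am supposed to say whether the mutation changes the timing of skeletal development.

A quick plot of homozygotes against noncarrier siblings could declare ossification on schedule when the entire litter is late. Those siblings also grew inside a carrier dam, among mutant placentas, and subtraction erases whatever they all experienced.

So I need pregnancies with no mutant allele in them. I will pair colony noncarriers of matching age and parity in the same weeks as new carrier pairs. Comparing new controls only with old scans would confound parentage with date. The old scans can supply between-litter variance for choosing dam numbers.

I will score blind and keep the two kinds of noncarrier apart. Each age gets its own model, since effects could reverse, with cross, genotype, sex, litter size and a random litter term. I want homozygote minus noncarrier sibling, that sibling minus the offspring of noncarrier pairs, and their sum.

Plotting ossification against weight and checking near term should help distinguish delay from lasting defects.

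I do not know that this line has a shared effect. If it does, tracing its source will take reciprocal crosses or embryo transfer.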